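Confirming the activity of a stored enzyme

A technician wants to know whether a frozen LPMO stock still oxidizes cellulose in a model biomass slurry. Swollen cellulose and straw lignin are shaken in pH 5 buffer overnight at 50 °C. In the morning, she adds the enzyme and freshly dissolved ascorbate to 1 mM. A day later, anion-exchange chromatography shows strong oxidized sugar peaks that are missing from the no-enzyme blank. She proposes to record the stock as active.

Her conclusion is sound. Warm premixing is a concern when lignin alone supplies the electrons, because the wait can depress product formation. Such reactions call for adding fresh lignin, cellulose and enzyme together. Here, fresh ascorbate enters with the enzyme, so reduction does not depend on the soaked lignin. She should subtract the blank, integrate the oxidized peaks and report the stock as active, keeping her schedule. Reports on premixing conflict, so anyone who later omits the ascorbate should check held slurries against fresh ones.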